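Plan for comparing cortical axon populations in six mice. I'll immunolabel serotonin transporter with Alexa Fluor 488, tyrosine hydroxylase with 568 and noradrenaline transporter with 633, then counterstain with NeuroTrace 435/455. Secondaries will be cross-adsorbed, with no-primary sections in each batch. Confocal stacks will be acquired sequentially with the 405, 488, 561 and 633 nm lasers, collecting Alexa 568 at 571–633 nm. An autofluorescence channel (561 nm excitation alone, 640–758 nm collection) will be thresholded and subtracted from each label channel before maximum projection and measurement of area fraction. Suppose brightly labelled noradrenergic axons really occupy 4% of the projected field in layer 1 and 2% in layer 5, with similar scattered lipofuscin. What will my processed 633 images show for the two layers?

Subtraction works only if the autofluorescence channel contains no real label. Alexa 633 absorbs at 561 nm, at roughly a tenth of its peak or somewhat more, and emits mainly within 640–758 nm. Alexa 568 is strongly excited at 561 nm and has an emission tail in that window too, and noradrenergic axons contain tyrosine hydroxylase. Both dyes will therefore put these axons into my autofluorescence image. Sequential scanning cannot prevent this, and no-primary sections will not reveal it.

Bright axons are likely to cross the threshold and be subtracted along with the lipofuscin. The processed 633 images will show fragmented or missing fibres, with coverage below the true 4% and 2%, possibly far below. The losses depend on brightness and threshold, so I cannot count on the twofold difference surviving.

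I should instead record autofluorescence where these labels contribute little, for example with 488 nm excitation and collection above roughly 700 nm, and confirm on single-labelled sections that the mask contains no axons. Quenching lipofuscin and omitting subtraction is another option.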